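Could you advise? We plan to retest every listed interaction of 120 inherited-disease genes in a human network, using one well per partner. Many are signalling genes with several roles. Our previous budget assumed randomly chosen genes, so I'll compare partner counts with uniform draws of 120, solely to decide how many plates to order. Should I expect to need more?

Probably. You are comparing groups whose functions differ, and function affects partner counts. Such a difference misleads when the score is credited to the label on the group. Genes with many roles tend to have many partners, so a claim that disease itself explains the excess would need non-disease controls, swapped gene by gene until their functions matched.

But you are only ordering plates. A partner takes one well whatever the reason for the interaction, and random genes are exactly what your old budget assumed. Go ahead with the uniform draws. Total the partners of your 120 genes, divide by the average total for the draws, and scale the order by that ratio.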